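Can a signal change while the target stays the same? In a competitive antibody assay for vaccines, the preservative thimerosal reaches the plate and lowers the signal, possibly by damaging proteins there. Against a preservative-free standard, potency can be overstated.

An enzyme assay for oxidised glutathione also loses signal when samples are extracted with chloroform and standards aren't, probably because residual solvent slows the enzyme. Each comparison assumes equal detection in unequal liquids.

Now for my own job.

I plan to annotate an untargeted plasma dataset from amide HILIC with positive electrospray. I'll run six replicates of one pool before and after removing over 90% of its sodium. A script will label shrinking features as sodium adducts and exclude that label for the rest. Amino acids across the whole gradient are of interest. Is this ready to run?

My script makes that assumption too. Sodium, like the preservative and solvent, alters the response, so desalted extracts may ionise better. Because it also supplies the adduct, the net change could go either way, and I could catalogue real adducts as new metabolites.

The rule must change. Polar amino acids eluting after sodium can give larger [M+2Na−H]⁺ peaks after desalting, probably because suppression was the tighter limit. Shrinkage is expected only for the earliest, least polar ones, such as leucine. I'll locate sodium by its formate cluster at m/z 226.95, and assign these adducts by co-elution with the protonated ion and a mass 43.964 higher, whichever way their areas move. Authentic standards will check the assignments.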